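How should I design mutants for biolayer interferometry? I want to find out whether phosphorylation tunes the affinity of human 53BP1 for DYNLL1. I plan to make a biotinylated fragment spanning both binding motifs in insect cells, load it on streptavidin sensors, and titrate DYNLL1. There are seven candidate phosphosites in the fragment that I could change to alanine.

Most people would mutate everything except the anchors, but changing Ser-1148, outside them, also weakens binding, probably directly.

Map each predicted footprint: the anchor, at least five residues upstream and a little downstream. Titrate single and combined mutants within those footprints against the parent, with and without verified dephosphorylation. Persistently weaker binding implicates the residue itself. If only the parent weakens, matching the mutant, phosphate probably matters.

If flanking changes hurt, first try a multi-site mutant with both footprints untouched, and confirm normal affinity before using it.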